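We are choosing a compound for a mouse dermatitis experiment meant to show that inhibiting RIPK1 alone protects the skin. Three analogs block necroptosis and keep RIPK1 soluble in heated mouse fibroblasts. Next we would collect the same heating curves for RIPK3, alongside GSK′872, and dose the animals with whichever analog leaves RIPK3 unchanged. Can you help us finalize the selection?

That rule could select a dual inhibitor, leaving you crediting RIPK1 for protection involving both kinases. Even GSK′872, a proven RIPK3 binder, leaves cellular RIPK3 melting indistinguishable from vehicle, so it cannot validate your screen.

Choose using recombinant mouse RIPK3 kinase domain before dosing any animals. Titrate each analog in a dye-based melt and an ADP-detection activity assay, with GSK′872 at 30 µM and 1 µM, respectively. Require both controls to respond, then advance an analog inactive in both assays. Describe it as probably sparing the RIPK3 kinase domain.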